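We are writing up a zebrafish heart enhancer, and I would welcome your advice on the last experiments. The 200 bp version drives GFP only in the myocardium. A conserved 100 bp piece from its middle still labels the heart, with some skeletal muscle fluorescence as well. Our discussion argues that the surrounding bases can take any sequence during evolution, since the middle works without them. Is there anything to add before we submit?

Test that claim by changing those bases while keeping all 200 positions. Removal and replacement produce different junctions and spacing, so your middle piece could work alone yet fail entirely between rewritten ends. Its new muscle expression already argues against treating it as the whole enhancer.

Compare left, right and double replacements with the equivalent deletions and the intact reporter. Score heart and other tissues separately in several independent, marker-positive lines. Precedent is too sparse to predict the answer. Meanwhile, say only that the isolated piece drives heart expression with reduced specificity.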